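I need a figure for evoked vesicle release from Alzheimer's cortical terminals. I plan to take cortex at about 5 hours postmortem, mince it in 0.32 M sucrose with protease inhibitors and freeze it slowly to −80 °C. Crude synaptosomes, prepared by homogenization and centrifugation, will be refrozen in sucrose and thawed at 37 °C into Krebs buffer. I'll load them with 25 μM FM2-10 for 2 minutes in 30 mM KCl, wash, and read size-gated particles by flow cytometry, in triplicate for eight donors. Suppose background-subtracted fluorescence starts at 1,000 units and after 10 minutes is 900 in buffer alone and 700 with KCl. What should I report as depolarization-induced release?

The buffer sample loses 100 units through dye washout, bleaching and spontaneous release, while the KCl sample loses 300. The extra 200 units are attributable to depolarization. Postmortem delay and two freezes will leave some terminals inactive, but sucrose cryopreservation keeps a responsive population, and passive loss from damaged particles occurs in both conditions. The figure therefore describes this preparation, with the starting fluorescence as its denominator.

Average the triplicates, calculate the difference for each donor, and give the mean and confidence interval with n = 8. Report depolarization-induced release as 20% of initial FM2-10 fluorescence over 10 minutes (30% with KCl minus 10% in buffer).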